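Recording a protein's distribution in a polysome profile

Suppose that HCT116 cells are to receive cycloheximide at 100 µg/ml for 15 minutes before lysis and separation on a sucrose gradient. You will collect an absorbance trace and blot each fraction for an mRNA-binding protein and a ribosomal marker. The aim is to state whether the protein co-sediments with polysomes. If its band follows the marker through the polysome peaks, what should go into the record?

A gradient separates particles by how fast they sediment, so a band among the polysomes shows material that remained in a large complex through treatment and lysis. Concern about inhibitors arises in proximity ligation, where emetine or strong cycloheximide reduces one protein's signal with phospho-rpS6 in HeLa cells. Here the pretreatment is brief, no dots are involved, and the band is present despite the drug. Read the profile normally.

1. Check that the trace resolves subunits, monosomes and polysomes, because fraction assignments depend on those peaks.
2. Align the blots with the trace, using the ribosomal marker to confirm that the fractions are in register.
3. Quantify unsaturated bands from equal fraction volumes. Divide the protein's signal in polysome fractions by its total across the gradient, so that loading does not determine the answer.
4. Repeat with an independent culture to confirm the distribution.

Keep the pretreatment unchanged. If the band reproducibly follows the polysome peaks, record that the protein co-sediments with polysomes under these conditions.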